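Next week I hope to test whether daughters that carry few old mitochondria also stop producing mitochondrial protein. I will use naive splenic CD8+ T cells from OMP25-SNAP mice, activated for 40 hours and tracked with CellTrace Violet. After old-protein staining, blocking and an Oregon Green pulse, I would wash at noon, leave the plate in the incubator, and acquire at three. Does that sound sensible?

Acquire at noon. Essentially all once-divided cells will be green then, but by three, autophagy will have removed the signal from those with little old label, falsely supporting your hypothesis.

Finish washing cold as a precaution, and check that stained cells clearly exceed tag-negative and freshly blocked controls. Use the incubator only for a chase, reading aliquots with 20 nM bafilomycin A or vehicle at 30 and 60 minutes and dividing each background-subtracted median by its initial value. Judge production from the noon sample.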